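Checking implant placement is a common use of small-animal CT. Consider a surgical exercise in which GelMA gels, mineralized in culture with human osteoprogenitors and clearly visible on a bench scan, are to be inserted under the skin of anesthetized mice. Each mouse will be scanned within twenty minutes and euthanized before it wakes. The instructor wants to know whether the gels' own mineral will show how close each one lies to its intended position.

Scan directly after placement and locate each gel by its existing mineral. Such gels lose their CT signal over weeks under mouse skin and form no bone without added BMP-2, which is why implants meant to last receive it at surgery. This exercise ends within twenty minutes, far too soon for either a shortage of growth factors or the removal of mineral to matter. Implant the gels as they come from culture, apply the usual threshold, and measure each one's distance from its intended position.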